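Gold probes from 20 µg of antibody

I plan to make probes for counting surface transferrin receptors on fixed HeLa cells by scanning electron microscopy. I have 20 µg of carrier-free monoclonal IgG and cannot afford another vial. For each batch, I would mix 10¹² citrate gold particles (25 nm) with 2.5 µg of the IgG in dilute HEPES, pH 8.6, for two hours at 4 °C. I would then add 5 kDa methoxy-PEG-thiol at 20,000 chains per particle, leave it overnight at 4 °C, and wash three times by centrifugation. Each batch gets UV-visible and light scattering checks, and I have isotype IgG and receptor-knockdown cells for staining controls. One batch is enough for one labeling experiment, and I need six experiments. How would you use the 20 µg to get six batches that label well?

Your 2.5 µg of IgG is about 10¹³ molecules, or ten per particle, which is reasonable for 25 nm gold. Six batches use 15 µg, leaving 5 µg spare. Quantity is therefore fine, and carrier-free antibody in dilute, mildly alkaline buffer should adsorb well.

The PEG step worries me more. Each particle has about 2,000 nm² of surface, so you are offering ten chains per nm², several times what will fit. Your antibody is only adsorbed, and excess thiol has all night to displace it, although results on such displacement differ between labs. Antibody that stays may be buried, because a dense 5 kDa PEG layer is roughly as tall as an IgG. I consider poor binding a substantial risk, though its extent depends on your monoclonal.

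Neither bench check would reliably warn you. Gold coated only in PEG also gives a small plasmon shift, a larger hydrodynamic diameter and no aggregation, so your most useless batch could look the best. Measuring protein in the supernatant would miss buried antibody. Your cell controls will reveal nonspecific sticking, but with inactive probes every sample would be nearly blank, and partly active probes would simply suggest fewer receptors. Dropping PEG altogether is no answer either, since ten antibodies leave bare gold that can stick or aggregate.

I would spend one spare portion before making any full batches. Adsorb 2.5 µg as planned and split it four ways. Give three portions about 500, 1,500 and 4,000 chains per particle for an hour, and give the fourth your original overnight treatment. Wash them, match their particle concentrations, and stain small coverslips of normal and knockdown cells, fixed exactly as in the real experiment. Choose the condition that stays dispersed in staining buffer and gives the most gold on normal cells with little on the knockdown.

Then make the six batches by that recipe, each shortly before use, keeping the last 2.5 µg for a second pilot if none of the four labels well.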